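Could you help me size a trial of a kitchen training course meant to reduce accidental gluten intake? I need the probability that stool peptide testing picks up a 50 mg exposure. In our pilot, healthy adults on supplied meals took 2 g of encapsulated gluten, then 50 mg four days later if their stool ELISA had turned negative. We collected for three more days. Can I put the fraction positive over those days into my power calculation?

That fraction may overstate sensitivity and leave your trial underpowered. Peptides from 2 g can return after several negative days, even beyond a week, at levels typical of 50 mg.

First, time every positive from both doses. The provisional windows are 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Yours overlap for everyone, so label positives in the overlap "indeterminate, possible carryover". Counting them both ways gives a rate between zero and your observed fraction. The pilot cannot isolate the small dose.

Next, repeat 50 mg alone, after more than a week without gluten plus negative stools. A fortnight is prudent, though unvalidated. Homogenise every stool and test duplicate aliquots.

Alternatively, add a group given only 2 g, with identical sampling and the same negative-stool condition, since rebound frequency is poorly known. With their positive fraction c and your pilot's q, estimate sensitivity as (q − c)/(1 − c), assuming independence.

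Then calculate sample sizes across the new estimate's confidence interval.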